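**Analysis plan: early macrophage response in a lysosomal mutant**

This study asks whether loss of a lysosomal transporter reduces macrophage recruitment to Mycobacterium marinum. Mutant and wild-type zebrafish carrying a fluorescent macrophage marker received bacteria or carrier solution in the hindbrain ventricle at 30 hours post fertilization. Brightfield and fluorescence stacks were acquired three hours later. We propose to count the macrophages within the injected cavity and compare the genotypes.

Where recruited macrophages end up depends on the animal's age and the injection site. In the otic vesicle at four days post fertilization, they enter less readily and gather nearby, so the count must extend beyond the wall. These embryos were injected in the hindbrain ventricle at 30 hours, where counting inside the cavity after three hours works. We will use the anatomical boundary as proposed.

1. Files will be coded to conceal genotype and treatment from the scorer. Embryos will be excluded if the injection failed or the stack does not cover the whole ventricle.

2. The scorer will outline the ventricle in brightfield and count the fluorescent macrophages inside, following cells through adjacent slices so that each is counted once.

3. Net recruitment for each genotype will equal the mean count after bacterial injection minus the mean count after carrier injection. This allows for cells already present or attracted by the puncture.

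4. We will report the difference in net recruitment between genotypes with a confidence interval, treating each embryo as one observation and accounting for clutch.

5. If mutants recruit fewer cells, we will compare total macrophage numbers and test the response to leukotriene B4. Normal results would argue against a shortage of cells or a general inability to migrate, although they would not establish that the defect is specific to infection.

6. Before making any such claim, we will also amputate the tail fins of uninfected mutants and wild types at three days post fertilization and count macrophages at the cut after four hours. A mutant can respond normally to one stimulus and poorly to another, so our conclusions will extend only to those we tested.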